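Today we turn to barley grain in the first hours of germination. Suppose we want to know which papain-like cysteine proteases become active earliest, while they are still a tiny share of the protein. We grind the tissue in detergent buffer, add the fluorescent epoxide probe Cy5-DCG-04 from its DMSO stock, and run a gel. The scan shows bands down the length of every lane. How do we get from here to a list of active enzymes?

Hydrolyse the probe before it meets the extract. Mix 1 µl of 1 mM stock, 8 µl water and 1 µl of 100 mM NaOH, and leave it in the dark at room temperature for one hour. Go no longer, because base can damage the epoxide and dye.

Why bother? The standard probe is an ethyl ester, and when proteases are scarce, most of what it labels can be unrelated protein. Living cells remove the ester, but your extract may not. The free acid is probably more selective because its carboxylate helps seat it in the active site.

Now buffer the extract with 50 mM sodium acetate, pH 5.5, and 2 mM DTT. Give a control 10 µM E-64 for 30 minutes. Add 0.5 µl of fresh hydrolysed probe per 50 µl, label for an hour in darkness, heat in reducing sample buffer, and run the gel. Count only bands that E-64 suppresses.

The evidence is qualitative and comes from another organism, so run both probe forms on your barley, each with and without inhibitor.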